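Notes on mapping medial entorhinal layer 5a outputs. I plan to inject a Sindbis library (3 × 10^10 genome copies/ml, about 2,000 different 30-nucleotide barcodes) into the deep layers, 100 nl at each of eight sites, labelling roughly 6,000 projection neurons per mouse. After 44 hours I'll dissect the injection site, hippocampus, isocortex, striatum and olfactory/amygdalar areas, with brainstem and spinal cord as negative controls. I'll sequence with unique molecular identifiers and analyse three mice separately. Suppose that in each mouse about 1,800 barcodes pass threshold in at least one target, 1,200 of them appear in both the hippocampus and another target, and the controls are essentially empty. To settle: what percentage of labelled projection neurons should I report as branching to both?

With 2,000 barcodes among 6,000 neurons, each barcode marks about three cells, and only about 5% of neurons have one to themselves, even with an even library. Separate neurons projecting to different targets will therefore look like one branching cell. Could that explain 1,200 shared barcodes? If none branched, and half projected to hippocampus and half elsewhere, I'd expect 2,000 × (1 − e^−1.5)², or roughly 1,200. Empty controls can't detect this, and all three mice would repeat it.

I can't report 67%, or any branching percentage, from these data. I need a library of around a million barcodes or more, sequenced to check evenness, before injecting.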